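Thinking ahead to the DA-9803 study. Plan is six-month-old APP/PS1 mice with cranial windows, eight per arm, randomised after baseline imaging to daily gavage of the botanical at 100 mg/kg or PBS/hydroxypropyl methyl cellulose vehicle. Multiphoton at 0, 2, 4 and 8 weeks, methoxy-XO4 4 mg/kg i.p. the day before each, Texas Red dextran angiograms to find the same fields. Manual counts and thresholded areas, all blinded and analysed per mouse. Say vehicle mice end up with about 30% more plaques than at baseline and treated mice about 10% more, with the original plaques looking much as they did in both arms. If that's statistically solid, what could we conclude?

We could conclude that DA-9803 slows the appearance of new plaques in these mice, cutting the net increase over eight weeks by roughly two-thirds, with no sign that it clears or shrinks established ones.

Since we only count what methoxy-XO4 lights up, I did wonder whether the botanical could interfere with dye binding and hide plaques. But interference strong enough to conceal two-thirds of the new deposits should also affect the old ones, which we will have imaged before any treatment. They would look dimmer, their thresholded areas would shrink, and the faintest would drop out. In your scenario they look much as they did in both arms, so reduced labelling is a poor explanation. The vehicle can't account for the difference either, since both groups get it.

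The design supports attributing the effect to treatment. Randomising after baseline guards against biased allocation, the angiograms let us compare the same tissue each time, and blinded analysis per mouse avoids both scoring bias and treating hundreds of plaques as independent animals. Surgery, gavage and repeated dye injections are common to both arms.

I'd report that daily oral DA-9803 at 100 mg/kg, started at six months, reduced the accumulation of new cortical amyloid plaques in APP/PS1 mice from about 30% to about 10% above baseline, and give the confidence interval for that difference.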